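Can a strong response look weak merely because we arrive late? Stimulated blood cells from mangabey monkeys make interferon in a short burst. Staining detects only what is retained after secretion is stopped, so stopping it late can miss most responders.

Resting yeast fed only labelled formate can likewise show less label in their metabolites after three days than after one, probably because they starve and recycle unlabelled material. Both measurements miss an early phase that does not last.

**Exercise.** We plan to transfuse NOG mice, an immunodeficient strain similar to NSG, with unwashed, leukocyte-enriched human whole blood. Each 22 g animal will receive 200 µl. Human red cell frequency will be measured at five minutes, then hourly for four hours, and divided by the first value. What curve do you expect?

**Solution.** Recording begins after the stimulus, so the fastest phase may be absent from the graph. Cells that exit before the first bleed go uncounted, like interferon already secreted. Unlike that interferon, they may come back into view, making survival look impossibly good.

Rebound is a particular property of this product in NSG mice. Human cells seem to be partly sequestered by five minutes, placing the baseline in a trough, and normalized red cells tend to exceed 100% over 2–4 hours. Provisionally predict that rise in NOG mice, with no initial dip and no specified height.

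To test the prediction, sample densely from one minute and co-inject about 20 µl of washed fluorescent mouse red cells. If it holds, the tracer should stay level while the human-to-tracer ratio falls below its injected value and then climbs.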